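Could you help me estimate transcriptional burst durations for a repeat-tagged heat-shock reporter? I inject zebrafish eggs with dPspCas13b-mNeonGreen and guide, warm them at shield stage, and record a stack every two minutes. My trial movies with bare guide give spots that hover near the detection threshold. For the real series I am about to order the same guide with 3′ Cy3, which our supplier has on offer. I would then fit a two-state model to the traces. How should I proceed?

A spot forms only if dPspCas13b recognizes its guide's direct repeat, which lies at the 3′ end. Cy3 there can erase labeling, and your model would read missed spots as promoter silence. Change the order to Cy3 on the 5′ spacer end, and state that the repeat must stay native with a free 3′ hydroxyl. That placement should also give better contrast than your bare guide. Few designs have been tested, so check yours against bare and non-targeting guides. Then fit burst durations to mNeonGreen traces, since Cy3 brightness demonstrates only delivery.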